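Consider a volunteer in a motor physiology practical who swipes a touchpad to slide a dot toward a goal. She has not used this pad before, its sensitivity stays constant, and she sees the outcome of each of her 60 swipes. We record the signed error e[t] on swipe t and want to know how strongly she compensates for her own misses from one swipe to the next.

Write e[t] = m[t] + s[t], where m is her fading misjudgment of sensitivity and s is self-generated fluctuation. Regressing e[t+1] − e[t] on e[t] gives a negated slope of approximately 1 − ρ, where ρ is the lag-one autocorrelation. Early on, large, persistent m inflates ρ, so using every swipe understates the rate.

Where m has vanished, a mean's uncertainty falls roughly as 1/√n, whereas including m adds spread. Therefore, grow a window backward from the last ten swipes, keep the one whose robust mean has the narrowest confidence interval, and regress robustly there alone.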